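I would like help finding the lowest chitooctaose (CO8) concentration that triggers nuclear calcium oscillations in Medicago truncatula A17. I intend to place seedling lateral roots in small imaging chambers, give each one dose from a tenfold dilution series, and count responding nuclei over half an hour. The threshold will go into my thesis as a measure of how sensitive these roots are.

A threshold taken straight from that series would treat each dose as constant, yet about half the CO8 leaves the solution within 10 minutes. Split the roots into two groups. Give one 1 mM acetazolamide for 30 minutes, then keep it at 1 mM alongside the CO8. Give the other 0.1% DMSO, matching solvent throughout. This chitinase inhibitor slows the loss and makes oscillations start sooner and at lower doses. It might also make roots more responsive directly, so call neither value the true sensitivity. Present both thresholds as starting concentrations.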